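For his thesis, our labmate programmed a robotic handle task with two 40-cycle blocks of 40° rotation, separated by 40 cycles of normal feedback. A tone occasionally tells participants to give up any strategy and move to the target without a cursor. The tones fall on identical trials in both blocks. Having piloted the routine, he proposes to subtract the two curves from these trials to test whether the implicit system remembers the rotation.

People aim much further off target early in relearning, because they already know the solution. If they sometimes fail to switch at the tone, the probe difference is approximately the implicit difference plus the leaked fraction times the aiming difference. Leaking a tenth of an extra 20° would produce 2° of false savings, however well the schedules match.

We recommend clamping the cursor 15° off target for 80–100 four-target cycles per exposure. Participants should know that its direction is independent of their hand, ignore it, and reach straight. Ten no-feedback cycles should follow each exposure, after matched pauses.

For washout, he should reverse the clamp until median hand angle remains within 5° of the target for six cycles, give at least thirty veridical cycles, and check for rebound after one-minute breaks. Such feedback can itself cost a few degrees of later adaptation, so he needs a first-exposure group with matched veridical practice.

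Tests should be two-sided. Evidence for leakage is indirect, and comparing his original task with the clamped version provides a check.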